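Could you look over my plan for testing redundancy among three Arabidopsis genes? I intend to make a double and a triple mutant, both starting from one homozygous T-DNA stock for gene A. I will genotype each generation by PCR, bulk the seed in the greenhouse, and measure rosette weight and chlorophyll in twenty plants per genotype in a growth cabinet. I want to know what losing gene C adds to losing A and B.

Your comparison assumes that both lines inherit the same DNA around the insertion in A. Yet one line can carry a large neighbouring duplication that its relative lacks, while both pass insertion PCR. The evidence amounts to one allele, *mdh1.1*, where an inverted duplication covers roughly 140 kb and dozens of genes. It goes unnoticed in routine long days but is associated with small, pale plants in short days and low light. Healthy greenhouse plants therefore offer little reassurance.

Keep PCR for following the crosses, and add these steps.

1. Grow the A stock beside wild type at your actual cabinet settings, and score each plant separately. Distinct classes are a useful warning. Carry on even if you see none, since nobody knows how dependably appearance picks out carriers.
2. Obtain long reads from each line you will compare. Assemble the insertion locus and plot read depth along both sides, looking for extra junctions and a raised block of coverage. Spend your money here first, because a clean sequence from the founder or one relative does not clear the rest. This establishes structure, though not the cause of a phenotype.
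3. Rebuild the key genotype with an independent allele of A and repeat the measurements. Replacing only B or C would leave the original A region in place. If the phenotype disappears, it depended on the original stock, although you will not have identified the lesion, since other background changes too.

Why would descendants of one homozygous stock differ at all? That has not been worked out. The stock might hold both versions, with PCR selection fixing one by chance, or the duplication might be lost during breeding.

In either event, interpret the effect of C only when the flanks agree, there is no additional rearrangement and the independent allele reproduces the phenotype. If any test fails, reselect or rebuild first.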